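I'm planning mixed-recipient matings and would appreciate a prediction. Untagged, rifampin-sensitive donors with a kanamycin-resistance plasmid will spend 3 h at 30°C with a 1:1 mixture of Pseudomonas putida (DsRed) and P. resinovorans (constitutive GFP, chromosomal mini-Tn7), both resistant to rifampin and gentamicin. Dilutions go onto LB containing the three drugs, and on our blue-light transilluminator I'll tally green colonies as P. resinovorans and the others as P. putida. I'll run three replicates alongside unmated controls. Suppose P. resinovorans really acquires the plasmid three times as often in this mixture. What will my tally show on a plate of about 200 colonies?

Let's follow the cells onto the plate. Rifampin and gentamicin select for recipients, and kanamycin removes those without the plasmid. With equal recipient numbers and a threefold difference in acquisition, we start with three P. resinovorans transconjugants for every P. putida. Both grow well at 30°C, and three hours leaves limited room for unequal growth to shift that.

Now we ask whether anything could hide the green. Rifampin is also an orange pigment that absorbs blue light, and a transilluminator shines through the agar. At typical concentrations we might lose roughly half the excitation, or more on heavily dosed plates, and a single chromosomal GFP copy is not especially bright. That matters because any missed green colony gets scored as P. putida. However, the colonies sit on top, so their emission reaches us without crossing the agar, and a whole colony expressing GFP constitutively should still stand out through the amber filter in a dark room. We expect dimmer colonies that remain scorable.

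Could P. putida look green instead? It can make fluorescent pyoverdine, but LB supplies enough iron to keep production low, and pyoverdine is excited better by violet light than by blue. DsRed also has a green-emitting component and can mature slowly, but grown colonies should look dull to orange-red beside GFP. Our unmated recipients, plated on rifampin and gentamicin without kanamycin, give us the reference colours. Nothing described puts GFP on the plasmid, so colour stays tied to species after transfer.

So on a plate of about 200 colonies, we expect about 150 green and 50 non-green or reddish ones. Sampling alone will usually put the green count between roughly 138 and 162, and the tally should reflect the true threefold preference.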